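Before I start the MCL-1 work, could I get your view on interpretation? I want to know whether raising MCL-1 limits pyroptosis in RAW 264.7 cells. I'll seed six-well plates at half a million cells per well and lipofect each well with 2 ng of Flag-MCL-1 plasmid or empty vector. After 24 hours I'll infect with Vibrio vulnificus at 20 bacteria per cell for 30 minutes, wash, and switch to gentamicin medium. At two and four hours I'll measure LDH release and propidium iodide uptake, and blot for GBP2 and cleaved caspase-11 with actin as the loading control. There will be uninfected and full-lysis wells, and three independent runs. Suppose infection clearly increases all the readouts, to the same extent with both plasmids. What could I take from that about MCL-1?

For matching results to tell me anything, MCL-1 has to have risen in a good share of the cells, so I look first at the transfection. Two nanograms per well is about a thousandth of the usual 2 µg or so for a six-well plate. That is still several hundred plasmid copies per seeded cell, but only a tiny fraction of lipofected DNA reaches a nucleus, and RAW 264.7 cells are difficult to transfect even at full dose. MCL-1 also turns over quickly and is already present in these cells, so a trickle of expression would add little.

Could a few expressing cells still show up? LDH, overall propidium iodide uptake and the blots all report on the whole population. If 1% of cells were transfected and completely protected, death would fall from, say, 40% to 39.6%. I would need tens of percent expressing to see protection, which is implausible at this dose. None of the planned controls would expose the failure, because there is no Flag or MCL-1 blot, and the uninfected and full-lysis wells only define the assay range.

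I also wonder whether all the death is pyroptosis. V. vulnificus can damage membranes directly, and LDH and propidium iodide cannot distinguish that from gasdermin pores. Caspase-11 cleavage supports pathway activation, but does not show how much death depends on it. That is secondary to the expression problem.

So I could conclude that infection causes membrane damage with GBP2 induction and caspase-11 cleavage, but essentially nothing about MCL-1. Both groups probably had the same MCL-1 level. I would check whether 2 ng is a slip for 2 µg, then use an optimised microgram-scale transfection or a stable line, confirming raised total MCL-1 by blot and the Flag-positive fraction by staining at the time of infection. With that established, and cleaved gasdermin D added, an unchanged response would count against protection under these conditions.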